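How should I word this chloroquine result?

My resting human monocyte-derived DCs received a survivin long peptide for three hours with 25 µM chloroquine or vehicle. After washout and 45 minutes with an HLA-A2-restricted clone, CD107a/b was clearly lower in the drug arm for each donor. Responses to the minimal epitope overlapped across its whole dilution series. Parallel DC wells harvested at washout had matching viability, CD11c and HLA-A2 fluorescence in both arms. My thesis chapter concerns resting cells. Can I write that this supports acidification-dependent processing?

Yes, that is a reasonable reading.

This inference runs into trouble when chloroquine lowers the restricting MHC-I molecule on the DCs. T cells might then respond less even though processing is intact, and a single generous dose of minimal epitope can hide the loss. However, your HLA-A2 fluorescence was unchanged after the same exposure, at the moment the T cells would have arrived. The overlapping dilution curves agree with that. You can analyze the experiment in the normal way.

1. Gate live, single CD8 T cells and apply the same CD107a/b threshold to both treatments.
2. Average the technical replicates, then subtract the percentage of positive cells in the corresponding wells without antigen.
3. For each donor, calculate percent inhibition as 100 × (1 − corrected chloroquine response/corrected vehicle response).
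4. Plot the paired responses and give the mean inhibition with a confidence interval. Your sample size is the number of donors.
5. Put the epitope curves and DC measurements you already have beside that plot, so readers can see that the cells remained alive and able to present peptide.
6. State the conclusion for the conditions you tested. You could write, "Chloroquine reduced cross-presentation by resting DCs while preserving viability, surface HLA-A2 and minimal-epitope presentation, supporting a role for endosomal acidification in processing this antigen."

Keep the word "supporting," as you would for any conclusion drawn from one inhibitor. The percentage describes the fall in T cell response, so it should not be presented as the fraction of antigen taking a particular route.

Keep "resting" too. A TLR4 agonist delivered together with antigen can make presentation depend on the proteasome, so a later claim about activated cells would need its own experiment. For the chapter you describe, go ahead and write up the data you have.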